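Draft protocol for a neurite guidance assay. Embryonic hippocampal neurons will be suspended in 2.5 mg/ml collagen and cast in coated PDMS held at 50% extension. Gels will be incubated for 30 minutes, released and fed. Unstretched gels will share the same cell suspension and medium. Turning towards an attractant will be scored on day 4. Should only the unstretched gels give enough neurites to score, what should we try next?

Comments. A poor dissection is the customary suspect, but it would also spoil the unstretched gels made from that suspension. Look instead at the order of operations, in which a material hardens around its occupants and is then made to shorten. While fluid, it could slip past them. Afterwards it probably pushes and pulls on them, with consequences that need not be immediate.

Here the occupants are neurons, and recoil from 50% in set collagen leaves few alive by day 3, even when a two-hour stain looks good. Sparse neurites would invite more attractant or growth factor, when the cells are actually dying.

Change the timing first. The same strain is tolerated in partly liquid collagen, whereas a smaller strain released late is not known to be safe. Recast as follows.

1. Image labelled collagen to find when short fibrils first appear.
2. Stretch by 30–40%, since more adds little alignment, and load the suspension ice-cold.
3. Release at the earliest time that aligns well, usually about five minutes at room temperature.
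4. Finish gelation for 30 minutes at 37 °C, then feed.
5. Compare live/dead staining and metabolism with unstretched gels on day 3.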